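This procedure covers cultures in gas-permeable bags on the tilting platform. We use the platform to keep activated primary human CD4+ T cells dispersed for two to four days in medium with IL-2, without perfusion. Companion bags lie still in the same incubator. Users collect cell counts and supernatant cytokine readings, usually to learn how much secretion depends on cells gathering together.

1. Plan for lower activation in the moving bags. Gentle agitation can reduce surface CD25 and ICAM-1 despite prior stimulation and added IL-2, so reduced secretion need not reflect separation alone.

2. Fill identical bags from one activated pool per donor, at equal volume and density. This keeps vessel geometry out of the comparison.

3. Stain both markers at filling, near 48 hours and at every harvest. Record the intensity of all live single cells, because percent positive can miss dimming and normal growth does not prove unchanged activation.

4. Compute d = log2(tilted intensity / still intensity) per donor and marker before interpreting cytokines. This is the essential check, since negative values reveal a lowered baseline.

5. Inspect clustering and viability, because the platform should separate cells without harming them.

6. If the markers drop, attribute secretion differences jointly to agitation, contact and activation state. Block LFA-1 in still cultures to test contact without motion.

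7. Pilot this in your own bags. The limited evidence comes from plates, and laboratories report mixed outcomes. Use the mean and spread of d to choose donor numbers.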